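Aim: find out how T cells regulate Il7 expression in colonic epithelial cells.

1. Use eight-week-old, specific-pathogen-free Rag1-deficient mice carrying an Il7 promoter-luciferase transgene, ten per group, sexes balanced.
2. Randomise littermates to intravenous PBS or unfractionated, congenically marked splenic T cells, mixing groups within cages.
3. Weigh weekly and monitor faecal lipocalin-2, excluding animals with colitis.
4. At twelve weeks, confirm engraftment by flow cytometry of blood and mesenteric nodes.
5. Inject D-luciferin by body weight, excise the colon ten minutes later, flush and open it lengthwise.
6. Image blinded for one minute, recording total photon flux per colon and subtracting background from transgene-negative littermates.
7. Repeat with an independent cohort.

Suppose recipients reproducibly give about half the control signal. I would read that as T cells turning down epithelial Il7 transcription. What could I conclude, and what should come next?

What the camera measures is light from a whole colon, which depends on how many cells express the reporter, how strongly each does so, and how well substrate and photons travel. I need to ask which of these T cells could change.

Colitis could destroy epithelium or alter perfusion, but unfractionated cells include regulatory T cells, and weight and lipocalin-2 are monitored, so I consider that unlikely. Mixed cages limit microbiota differences, while excision removes overlying tissue and neighbouring organs. Incoming T cells should not dilute the signal either, since total flux is not divided by tissue mass.

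Epithelial cell number is harder to dismiss. Rag1-deficient mice are not a neutral baseline, because they lack lymphocytes that consume IL-7 and restrain innate responses to gut bacteria. Surplus IL-7 and innate lymphoid signals such as IL-22 can favour epithelial growth and survival. Twelve weeks of reconstitution spans many rounds of epithelial renewal, so recipients could end up with shorter crypts or fewer Il7-expressing cells, without any inflammation, though labs report mixed results on such epithelial loss. Half as many expressing cells, each transcribing exactly as before, would give the same result, and a second cohort would simply reproduce it. Stromal and lymphatic cells also express Il7, so some of the lost light might not be epithelial.

I would conclude that T cell transfer lowers total colonic Il7 reporter activity, and I am confident that reading this as reduced epithelial transcription risks mistaking tissue remodelling for gene regulation. Before pursuing a mechanism, I would make two additions. First, quantify epithelial abundance using colon length, crypt cell counts and the proportion of cells positive for Il7 by in situ hybridisation. Second, measure endogenous Il7 RNA, including unspliced transcript, and luciferase in equal numbers of sorted EpCAM-positive, CD45-negative cells. Lower nascent transcript with a preserved expressing population would support your interpretation, whereas fewer cells with unchanged individual expression would point to T cells controlling the size of the IL-7-producing compartment.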